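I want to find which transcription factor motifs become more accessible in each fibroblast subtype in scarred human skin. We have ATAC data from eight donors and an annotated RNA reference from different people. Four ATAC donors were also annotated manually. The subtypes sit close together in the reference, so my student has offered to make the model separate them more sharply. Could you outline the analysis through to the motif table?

Your motif table depends on the ATAC subtype calls, because misassigned cells can blur real changes or lend one subtype another's motifs.

Begin by integrating counts with GLUE, using its peak–gene links and no labels. Then assign subtypes by a vote among each ATAC cell's 30 nearest RNA cells.

The usual way to sharpen subtypes is to train a classifier on the latent layer with RNA labels. That seldom improves transfer, and in GLUE it tends to reduce accuracy even for shared types. Tidier RNA clusters do not show that ATAC cells landed correctly.

Your student can test it with loss = original loss + λ × RNA cross-entropy, keeping seeds and the neighbor vote identical. Select λ on two manually annotated donors and compare it with λ = 0 on the other two, using mean recall across shared types. Tissues can differ, but keep zero unless the gain exceeds variation between runs.

Finally, sum peak counts by donor and subtype, test scarred against unscarred skin, and run motif enrichment on the opening peaks against a GC-matched background.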